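Gating on CD25 and CD127 is supposed to separate regulatory from conventional helper T cells. I've been reading that cells with both, mostly conventional in blood, can look regulatory in breast tumours, possibly because they're converting. Filing them as conventional inflates apparent clone sharing between lineages. My takeaway is that a borrowed definition can hide one population inside another.

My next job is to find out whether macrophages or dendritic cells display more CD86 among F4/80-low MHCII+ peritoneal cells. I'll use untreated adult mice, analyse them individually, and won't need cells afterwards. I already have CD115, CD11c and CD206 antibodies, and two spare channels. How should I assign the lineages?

The convention I'd be borrowing is that CD115 means macrophage. My counterpart to those tumour cells is the CD115+ CD11c+ subset, which includes apparent dendritic cells. Their CD86 would be booked to macrophages, pulling that reading towards theirs and possibly concealing a difference.

The tumour cells are best kept as a third group, but my subset is a mixture with a known separator, intracellular RELMα. CD206 only partly divides it, and buying CD64 wouldn't help. I'll stain the surface cold, fix, permeabilise and stain for RELMα, placing the cutoff with an identically handled fluorescence-minus-one sample. RELMα+ double positives will join the CD115+ CD11c− macrophages, and RELMα− ones will join the CD115− CD11c+ dendritic cells. Then I'll compare CD86 between those groups within each mouse.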